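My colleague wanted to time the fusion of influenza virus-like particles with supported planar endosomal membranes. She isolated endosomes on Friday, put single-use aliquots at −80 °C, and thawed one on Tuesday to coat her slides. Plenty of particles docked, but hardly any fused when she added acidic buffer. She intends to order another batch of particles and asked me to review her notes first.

Suspect the freezer before replacing the particles. Thawed endosomes can spread into defective membranes on which docking survives while fusion fails, so good binding proves little. Isolate again, refrigerate at 4 °C, and make membranes as needed for up to two weeks, allowing for fusion to drop by around a quarter. At each session, look for a smooth surface and divide fused by docked control particles. This guidance comes from Lassa pseudovirions, so verify it for influenza by freezing one small portion and comparing its membrane appearance and fusion with the refrigerated remainder.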